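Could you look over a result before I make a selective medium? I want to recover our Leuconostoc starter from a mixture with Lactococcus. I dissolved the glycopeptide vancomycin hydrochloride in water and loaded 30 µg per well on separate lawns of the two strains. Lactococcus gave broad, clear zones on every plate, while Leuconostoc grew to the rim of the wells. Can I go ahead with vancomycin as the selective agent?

A hasty verdict of "too much compound" would discard a sound result. Zones can disappear at heavy loadings of hydrophobic peptides applied in organic solvent, but your vancomycin is dissolved in water and diffuses normally. Read the blank as resistance, which is expected in Leuconostoc. The Lactococcus zones show that the stock works.

Go ahead and add filter-sterilized vancomycin to cooled agar at 30 µg/mL. As with any new selective medium, plate each strain with and without the drug to confirm that Leuconostoc is recovered and Lactococcus is suppressed.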